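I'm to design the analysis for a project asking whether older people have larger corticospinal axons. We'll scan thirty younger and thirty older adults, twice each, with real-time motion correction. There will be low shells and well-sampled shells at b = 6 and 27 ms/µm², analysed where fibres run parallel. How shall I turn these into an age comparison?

Older volunteers may move more, but the acquisition already corrects for motion.

The subtler weakness is that both visits would view the tissue through one formula, and repeats from one viewpoint share its blind spots. A trapped bead carrying opposing motors can keep pulling one way until it is allowed to tumble, probably because the same patch faces its track.

My formula is that patch. It could consistently read an age difference in glia as larger axons. Spherical variance won't rescue me by cancelling somas, since simulated glial processes inflate its radius too, though usually less than the spherical-mean radius. That explanation is unproven in people, but the two radii can disagree repeatably, which a single axonal compartment forbids.

I'll derive both from segment averages, targeting a signal-to-noise ratio of 100, and test their paired differences within each age group. If an offset outlasts noise simulations and a diffusivity sweep, I'll report both age effects as effective MR radii, leaving their cellular source open.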